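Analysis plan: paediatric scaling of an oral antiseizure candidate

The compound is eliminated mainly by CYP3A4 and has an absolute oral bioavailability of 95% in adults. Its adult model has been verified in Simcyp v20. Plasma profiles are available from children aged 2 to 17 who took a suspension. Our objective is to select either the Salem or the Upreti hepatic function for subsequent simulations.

A hasty comparison can blame the liver for intestinal error when gut extraction is high, because v20 couples Salem to maturing gut CYP3A4 and Upreti to no gut ontogeny. Here, 95% bioavailability means the adult gut removes at most about 5%, so separate intestinal testing is unnecessary.

We will therefore run both hepatic functions with their defaults and choose the one giving predicted/observed AUC nearest one with the least age trend. Experience with these functions is mixed, so the analyst will also check the selection against measured peaks and troughs.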